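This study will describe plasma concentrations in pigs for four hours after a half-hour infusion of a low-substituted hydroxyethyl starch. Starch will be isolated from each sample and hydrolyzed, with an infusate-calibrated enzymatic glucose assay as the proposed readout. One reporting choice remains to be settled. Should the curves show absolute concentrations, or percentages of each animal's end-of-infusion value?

A curve taken straight from these readings risks being too low throughout, and percentages would conceal that. Enzymatic values can be about a fifth below total-glucose values when infusion ends, probably because most of the four-hour increase in substitution, which hides glucose from the enzyme, has already occurred. The first sample will therefore not be presumed to match the infusate. We will measure total glucose with o-toluidine, whose response to substituted units should make it more accurate, and report absolute concentrations from it at every time point, including the first.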